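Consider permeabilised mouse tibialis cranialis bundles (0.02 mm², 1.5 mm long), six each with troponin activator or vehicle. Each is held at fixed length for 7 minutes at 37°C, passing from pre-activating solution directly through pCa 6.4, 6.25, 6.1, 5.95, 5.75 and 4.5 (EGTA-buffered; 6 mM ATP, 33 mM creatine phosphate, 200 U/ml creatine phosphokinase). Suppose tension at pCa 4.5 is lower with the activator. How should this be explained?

At pCa 4.5 troponin is essentially saturated, so a calcium sensitiser should leave tension about unchanged. Direct inhibition is possible, but your groups also reach that step with different histories. The activator brings bundles near full force at early steps where controls pull weakly. At roughly a minute per step, that could mean four or five minutes of strong contraction against two or three, without relaxation. Permeabilised fast muscle at 37°C can lose sarcomere uniformity and force over tens of seconds to minutes, so this difference could readily explain your deficit.

Fuel is the other candidate. A bundle occupies 30 nL and, at roughly 3 mM ATP per second, consumes about 40 nmol in seven minutes, against 3,300 nmol of creatine phosphate in even a 100 µL bath. The bath will last. The core is more marginal, since added kinase supplies nominally 3 mM per second, and diffusion across the 80 µm radius could leave roughly 10 to 20 mM less creatine phosphate and around 10 mM more phosphate there. However, those gradients settle within seconds and should be similar in both fully activated groups. They add to the stress without themselves explaining the difference.

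The likeliest explanation is greater rundown from earlier, longer activation, so I wouldn't report that the activator lowers maximal tension. Take fresh bundles straight to pCa 4.5 briefly, with or without drug. I expect similar tensions, whereas a persisting deficit would support direct inhibition. For the curves, relax between steps and bracket them with maximal contractions, ideally at a lower temperature.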